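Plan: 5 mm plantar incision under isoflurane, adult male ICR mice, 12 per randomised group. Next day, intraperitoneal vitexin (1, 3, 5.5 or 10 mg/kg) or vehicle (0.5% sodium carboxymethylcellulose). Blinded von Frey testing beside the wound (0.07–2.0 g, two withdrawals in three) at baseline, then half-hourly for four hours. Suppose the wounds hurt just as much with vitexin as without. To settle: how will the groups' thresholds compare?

Von Frey testing measures a movement, so we need to ask whether anything besides pain could make treated mice withdraw differently. The incision, isoflurane, handling and carboxymethylcellulose are shared by all groups, and the anaesthetic will have cleared by the next day. Provided injection volumes match, their effects should cancel, as should any drift from four hours of repeated probing.

Sedation or motor impairment would not cancel, because only the vitexin groups would have it, and blinding would not remove it. Some flavonoids affect GABAergic signalling, so the possibility is reasonable. To shift your result, though, it would have to make a mouse miss two of three stimuli on a tender wound at a force that normally provokes withdrawal. That brisk, largely spinal response usually survives mild calming or reduced exploration, and suppressing it generally takes fairly evident sedation or weakness. Vitexin is a polar glycoside whose entry into the brain is likely to be limited, and 1 to 10 mg/kg is a modest dose. I think impairment of that size is unlikely. A rotarod check at 10 mg/kg would document this if you later wanted to claim analgesia, but I would not build it into the prediction.

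The filament range could also compress the readings, since some incised mice may respond at 0.07 g. That could hide a small real difference, but it would not create one between groups that hurt equally.

If the wounds hurt just as much with vitexin, I expect all five groups to have similar thresholds throughout. They should fall from preoperative values of roughly 1 g or more to a few tenths of a gram or less, and stay low across the four hours. Any drift should be shared, with no dose ordering and no consistent separation from vehicle.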